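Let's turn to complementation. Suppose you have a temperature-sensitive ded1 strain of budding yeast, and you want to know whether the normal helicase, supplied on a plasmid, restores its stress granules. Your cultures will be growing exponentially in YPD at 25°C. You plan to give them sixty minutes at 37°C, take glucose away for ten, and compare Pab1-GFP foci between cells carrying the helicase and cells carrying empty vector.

Ordinarily you would read sparse foci in both as failed rescue, but that much heat suppresses these granules even with a healthy helicase. A perfectly good plasmid could look useless.

So put wild type through the same treatment. If it responds poorly, try ten minutes in prewarmed 37°C medium. Not every allele need fail that quickly, so verify the loss of activity independently. Check that warmed wild type and the unwarmed mutant both make granules. Judge the plasmid only once the empty-vector mutant shows a defect that those controls lack.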